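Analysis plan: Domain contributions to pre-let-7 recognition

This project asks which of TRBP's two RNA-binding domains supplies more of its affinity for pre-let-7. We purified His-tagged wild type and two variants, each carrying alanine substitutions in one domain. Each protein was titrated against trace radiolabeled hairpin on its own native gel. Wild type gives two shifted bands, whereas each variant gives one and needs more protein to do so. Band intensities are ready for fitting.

Energy calculations will wait until the complexes have been sized. A TRBP variant with one disabled domain can apparently multimerize, so its lone band may hold several proteins.

1. We will repeat the subnanomolar to micromolar titrations side by side, marking both wild-type complexes with low and high protein lanes. A slower variant band will raise suspicion, although charge and shape also affect migration.

2. The deciding measurement will be gel filtration of each mixture at protein concentrations below, near and above its binding midpoint, with fractions immunoblotted for TRBP. Constant apparent mass will support a defined complex, and rising mass will point to multimers.

3. Hairpin alone will show how large the RNA appears, and protein alone will reveal RNA-independent assembly. Ambiguous stoichiometries will go to light scattering.

4. Only complexes of matching composition will enter ΔΔG = RT ln[Kd(variant)/Kd(wild type)]. For the others, we will tabulate apparent Kd beside size, since assembly could bias affinity in either direction. Any ranking of the domains will then need support from deletion constructs confirmed to be monomeric.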